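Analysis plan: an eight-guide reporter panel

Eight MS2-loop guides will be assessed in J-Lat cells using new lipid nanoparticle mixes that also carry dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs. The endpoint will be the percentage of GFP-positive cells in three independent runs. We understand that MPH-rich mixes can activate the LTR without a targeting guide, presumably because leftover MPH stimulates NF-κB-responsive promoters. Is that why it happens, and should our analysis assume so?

Excess MPH can indeed activate this reporter without a targeting guide, but neither the reason nor the magnitude is settled. MPH may act freely on NF-κB-responsive promoters after the guide's loops fill up. It is also possible that this reporter is unusually sensitive and other promoters tolerate more. Our analysis will assume neither explanation, since the same design serves under both.

All mixes will begin at a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. Each run will include untreated cells and a scrambled MS2-loop guide matched for formulation and dose.

Within each run, background will be calculated as scrambled minus untreated, and guide effect as targeting minus scrambled. Subtracting only the untreated value would credit both quantities to the guide.

If background is evident, our first adjustment will be to reduce MPH with the other RNAs held fixed, measuring targeting and scrambled responses at each level. We will then rerun the panel at a ratio that retains activation with little background. Guides with a clearly positive effect across the three runs will advance.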